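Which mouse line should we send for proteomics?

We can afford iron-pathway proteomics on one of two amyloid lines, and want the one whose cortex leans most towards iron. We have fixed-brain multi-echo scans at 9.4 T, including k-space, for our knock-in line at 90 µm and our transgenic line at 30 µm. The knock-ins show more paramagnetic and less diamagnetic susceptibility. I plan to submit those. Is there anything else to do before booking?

Your apparent winner is also the line with voxels three times as wide. In fixed amyloid mouse cortex, that change alone makes DECOMPOSE-QSM return higher mean paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|). People expect cancellation to reduce both, so opposite shifts look convincingly biological. Your ranking may still be right, but these maps cannot establish it.

Denoise the complex data and keep echoes around 3–15 ms. Crop the transgenic k-space to 60 and 90 µm with the field of view unchanged. For each version, repeat unwrapping, background removal, per-echo inversion and decomposition, keeping kernel dimensions constant in millimetres. Smoothing your current maps would leave out the reconstruction effect.

Now plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size in equivalent cortex, avoiding vessels and artifacts. You need your own curves because the effect has had little testing across models and pipelines. Rank the lines using only the 90 µm results. Neither component identifies a substance, so stain spare sections for ferritin and amyloid before spending the budget.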